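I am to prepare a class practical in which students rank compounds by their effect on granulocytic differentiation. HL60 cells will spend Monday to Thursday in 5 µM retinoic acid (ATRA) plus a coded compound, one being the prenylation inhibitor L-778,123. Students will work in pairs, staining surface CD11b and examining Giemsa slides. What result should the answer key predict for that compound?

The class will infer an internal change from outward signs, which the cells must build while a widely used piece of their machinery is inhibited. Whenever building the sign is itself vulnerable, a real change can go unrecorded. I remember that chelating calcium with BAPTA-AM stops galectin-8 from marking damaged compartments in macrophages, so they look protected while remaining damaged.

Here the vulnerable step is probably the shipment of surface-bound cargo such as CD11b, since vesicle traffic uses prenylated proteins. That argument says nothing about nuclei, but L-778,123 is known to keep them unsegmented too. Students will see weak staining and round nuclei, and confidently rank it as a strong blocker.

My key must say that continuous exposure suppresses both signs in cells that are still differentiating. To let students discover this, I will collect Thursday RNA for ITGAM, ITGB2 and JAML measurements. These should stand well above untreated and compound-only levels, resembling ATRA plus vehicle, and will decide the ranking. I will also wash both agents out of duplicate cultures on Tuesday, at 24 hours. For those, the key will predict surface CD11b and a respiratory burst in cells whose nuclei still lack lobes.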